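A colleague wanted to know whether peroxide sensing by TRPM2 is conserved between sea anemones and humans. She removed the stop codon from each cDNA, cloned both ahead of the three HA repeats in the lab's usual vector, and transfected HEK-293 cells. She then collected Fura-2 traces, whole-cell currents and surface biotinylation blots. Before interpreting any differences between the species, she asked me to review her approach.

Rebuild both constructs so that translation ends immediately after the first HA copy. On the human channel, a C-terminal triple HA almost eliminates the H2O2 response and sharply lowers ADP-ribose currents, whereas a single copy gives most of the function back. Her blots cannot reveal this, since the impaired protein arrives at the surface at its expected size.

The anemone channel is distorted in the opposite direction. With three copies it keeps its ADP-ribose currents and acquires a peroxide response that the wild type lacks. Shortening the tag reduces that response. The likely explanation lies in the neighboring NUDT9H domain, which human TRPM2 needs for gating and the anemone channel appears to use for degrading ADP-ribose. Her design could therefore get the species difference backwards.

I recommend the following steps.

1. Keep a short, in-frame junction, such as a unique restriction site, between the last channel codon and the first HA repeat.
2. Insert a stop directly after that repeat by mutagenesis, and sequence to confirm that the other two lie beyond it.
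3. For each species, transfect the new construct alongside untagged and mock controls.
4. Image Fura-2 responses to 10 mM H2O2, watching for responses gained as well as lost.
5. Record with 0.2 and 0.6 mM ADP-ribose at one free calcium concentration, such as 1 µM. Divide each peak current by cell capacitance before comparing groups.
6. Repeat the biotinylation, because surface detection is established only for the triple tag. If bands are faint, load more protein or optimize the blot, and leave the tag at one copy.

Evidence for the human rescue is limited, especially from patch clamp, and the shortened anemone construct may retain some artificial response. Any evolutionary conclusion should therefore hold for her untagged channels too.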